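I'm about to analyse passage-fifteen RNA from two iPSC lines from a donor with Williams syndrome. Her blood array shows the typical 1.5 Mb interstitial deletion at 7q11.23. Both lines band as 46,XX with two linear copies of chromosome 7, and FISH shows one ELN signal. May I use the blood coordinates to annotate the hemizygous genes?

Yes, use the blood coordinates. Donor breakpoints become unreliable when iPSCs carry a ring chromosome, which can tangle during division and lose or gain segments that banding misses. Such lines need copy number measured at the passage studied. Your donor's deletion lies within a linear chromosome, so that mechanism does not apply.

Match the genome builds, annotate genes inside the interval as one copy, and treat flanking genes as two. Set aside genes in the repeats at its boundaries, then run your planned expression analysis with normal culture quality control.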